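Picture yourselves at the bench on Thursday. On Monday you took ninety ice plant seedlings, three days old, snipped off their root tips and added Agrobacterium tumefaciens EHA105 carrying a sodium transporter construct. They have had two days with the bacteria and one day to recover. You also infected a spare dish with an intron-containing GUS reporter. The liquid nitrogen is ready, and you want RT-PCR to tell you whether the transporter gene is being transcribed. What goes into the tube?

The cotyledons go in. Many of you chose roots, because that is where we cut. Cutting does raise the share of seedlings transformed, but the wound does not predict where expression appears. With EHA105, it appears mainly in cotyledons, occasionally in hypocotyls, and undetectably in roots by GUS staining. Roots could make a good construct look dead, and whole seedlings probably dilute the signal.

So stain your spare seedlings whole and see which organ turns blue. Do check, because the evidence is narrow, and staining could miss faint root expression. Weigh some spare cotyledon pairs and divide your target tissue mass by the mass per pair. That gives the seedlings per pool, provided you stay below column capacity. Expect roughly three quarters to contribute expressing cotyledons, although the fraction of expressing cells may be much lower.

Now cut off the cotyledons, blot them and freeze them immediately. Run a plant reference transcript, a no-RT control and a plasmid control. If only the reference amplifies from your cDNA, look at the stained batch before blaming the construct.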